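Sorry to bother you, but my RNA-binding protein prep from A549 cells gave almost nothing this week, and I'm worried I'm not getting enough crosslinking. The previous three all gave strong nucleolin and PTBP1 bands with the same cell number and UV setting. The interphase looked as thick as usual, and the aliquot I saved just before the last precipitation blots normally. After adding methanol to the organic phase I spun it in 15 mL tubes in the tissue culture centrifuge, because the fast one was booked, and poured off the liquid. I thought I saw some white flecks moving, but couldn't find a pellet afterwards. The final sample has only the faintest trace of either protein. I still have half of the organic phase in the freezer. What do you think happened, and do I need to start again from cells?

You most likely poured off the protein, and you shouldn't need new cells. The normal aliquot shows that crosslinking and extraction worked. Those flecks were probably your precipitate, which a slow spin leaves loose.

Thaw and mix the remaining organic phase, and try part of it first. Add nine volumes of methanol, chill at −20 °C for an hour, and spin in microcentrifuge tubes at 16,000 g or more for 10 to 15 minutes at 4 °C. Point the hinges outward, since the pellet may be just a film.

Pipette off the liquid and keep it until you've seen the blot. Wash with methanol, spin again and dry only briefly, as overdried pellets dissolve poorly. Resuspend in buffer containing 1% SDS, and blot beside an equivalent amount of your saved aliquot.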